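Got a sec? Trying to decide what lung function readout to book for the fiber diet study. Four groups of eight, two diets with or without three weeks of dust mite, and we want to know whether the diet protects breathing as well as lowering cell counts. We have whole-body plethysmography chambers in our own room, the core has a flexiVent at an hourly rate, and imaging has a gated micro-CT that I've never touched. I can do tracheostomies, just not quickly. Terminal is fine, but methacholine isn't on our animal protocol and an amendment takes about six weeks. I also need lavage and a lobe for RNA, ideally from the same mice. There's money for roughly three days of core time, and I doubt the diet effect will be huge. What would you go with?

I'd book the flexiVent and make compliance from full-range pressure–volume loops your primary outcome. These start from degassed lungs and need no methacholine. Dust mite barely changes oscillometry or partial loops, but can lower full-range compliance by about a third, giving the diet a deficit to protect against. Confirm that the core's rig and your protocol allow terminal degassing, and pilot a few mice, since the deficit is less certain outside BALB/c females.

Measure about 24 hours after the last exposure, ventilating at 150 breaths/min, 10 mL/kg and a PEEP of 3 cmH₂O. Take oscillometry first. Under deep anesthesia, give pure oxygen for five minutes, occlude for five, then slowly inflate to 40 cmH₂O and deflate to −10. Take compliance from the linear deflation slope, and test the diet by allergen interaction.

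Allowing 40 to 45 minutes per mouse, eleven a day makes three full days. Stagger the dosing starts, balance all four groups across days, and practice tracheostomies beforehand. Have a colleague harvest immediately while you run the next mouse, tying off and removing the same lobe for RNA before lavaging the rest. Ventilation and degassing can affect both samples, so keep the timing identical and check their quality in the pilot. Eight per group may well miss modest protection, so put any extra mice into the two dust mite groups.

Lower compliance may reflect fluid in the airspaces and doesn't measure hyperresponsiveness. If you want that too, or as a fallback, submit the methacholine amendment today, covering saline then 3.125, 6.25, 12.5, 25 and 50 mg/mL, any paralytic, its anesthesia monitoring and practice animals. A three-week diet lead-in plus exposure would just cover the wait.

I'd skip plethysmography as the main readout because Penh doesn't reliably measure resistance, and micro-CT is better suited to structural change. If neither flexiVent option is available yet, collect lavage, RNA and mucus histology now, and save the core money.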